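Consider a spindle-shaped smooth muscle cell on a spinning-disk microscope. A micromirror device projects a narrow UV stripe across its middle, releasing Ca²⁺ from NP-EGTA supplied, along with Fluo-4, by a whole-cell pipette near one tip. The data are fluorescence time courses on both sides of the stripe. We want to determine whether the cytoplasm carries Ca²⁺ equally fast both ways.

Fluorescence rises where Ca²⁺ arrives uncaptured. The capture rate is k[Ca²⁺][B], where k is the binding rate constant and B is free chelator, including unphotolyzed cage. The pipette replenishes B from one side, so capture is probably greater there, weakening and delaying the signal. A symmetric cell can therefore look slow and lopsided, however precisely the pipette concentration is known.

It follows that the reservoir must go. Load cage and dye as AM esters, rinse, and flash unpatched cells. Then compare slopes of distance against half-rise time on either side.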